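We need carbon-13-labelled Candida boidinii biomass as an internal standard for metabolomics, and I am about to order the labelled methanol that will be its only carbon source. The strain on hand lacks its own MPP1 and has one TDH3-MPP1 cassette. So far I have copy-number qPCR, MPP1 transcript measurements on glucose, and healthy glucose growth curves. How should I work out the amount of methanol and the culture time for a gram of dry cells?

Postpone the order, since this strain will probably not grow on methanol. Cells normally raise Mpp1 sharply to induce methanol metabolism, and one TDH3 cassette cannot keep up. Your glucose measurements would not reveal that.

The simplest remedy is wild type or a native-promoter complement. If you must retain TDH3, pilot one, two and three verified copies beside that complement on unlabelled methanol. Compare MPP1, alcohol oxidase, DAS and FLD1 transcripts at transfer and hourly through hour four, aiming for the complement's induced levels.

Record biomass and formaldehyde over several days. For formaldehyde, combine equal volumes of supernatant and Nash reagent, hold for 30 minutes at 30°C, and read at 410 nm against 0.04–0.2 mM standards. Finding none in a stalled culture suggests that little methanol is being oxidized.

Accept the smallest dosage that reproduces control growth and clearance, if any does. Extra copies may bring only slow growth and cannot be trusted to restore concentration-dependent regulation.

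Finally, divide one gram by the chosen strain's measured yield, in grams of cells per gram of methanol, and take the duration from its curve.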